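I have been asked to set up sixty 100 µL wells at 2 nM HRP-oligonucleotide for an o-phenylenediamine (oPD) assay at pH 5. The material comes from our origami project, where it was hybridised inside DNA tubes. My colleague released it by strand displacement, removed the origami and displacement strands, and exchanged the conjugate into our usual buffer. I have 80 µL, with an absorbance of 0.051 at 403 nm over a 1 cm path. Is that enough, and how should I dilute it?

The mention of tubes makes me pause. When HRP sits inside origami and the concentration comes from DNA absorbance, equal molarity need not give equal activity. Empty tubes get counted, and confinement may alter the enzyme's rate. Open tubes at pH 5 can fall about fivefold short of free conjugate with oPD, and further with TMB. Yet well-loaded closed cages can raise turnover roughly ninefold to tenfold with ABTS at pH 7.5. Labs get differing results and the explanation is untested, so for an intact construct I would measure its rate per mole against free conjugate in my own assay, then divide my target concentration by that ratio.

My sample, though, has been released and the origami removed. Its concentration comes from the enzyme's own haem absorbance. There are no empty tubes to count and no walls around the enzyme, so I can treat it as ordinary conjugate.

First, I convert absorbance to concentration. With an extinction coefficient of about 102,000 per molar per centimetre, 0.051 corresponds to 500 nM. My 80 µL therefore holds 40 pmol.

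Second, I work out the demand. The plate takes 2 nM × 100 µL × 60 / 1000 = 12 pmol. I will prepare 15 pmol to allow for dead volume, which leaves enough for a repeat.

Third, I dilute 30 µL of stock with 720 µL of assay buffer shortly before use, giving 750 µL at 20 nM.

Fourth, I put 10 µL in each well and start the reaction with 90 µL of fresh oPD and peroxide mixture. I include the usual enzyme-free blanks in spare wells.

Finally, I record initial slopes, subtract the blank and check that the colour is within range at our normal reading time. I have enough material, and I need no extra allowance for its earlier stay inside origami.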